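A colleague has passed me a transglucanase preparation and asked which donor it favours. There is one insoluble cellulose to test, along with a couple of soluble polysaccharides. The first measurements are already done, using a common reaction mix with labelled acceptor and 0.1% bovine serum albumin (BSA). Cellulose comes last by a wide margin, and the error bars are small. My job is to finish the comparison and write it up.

Using one mix looks fair, but only the cellulose gives the enzyme fibres to cling to. If it clings and can work on just a few chains, I will get a low rate with excellent precision. Percent-level BSA can lift that rate substantially while leaving soluble donors almost untouched, so I cannot accept the order yet.

My main job is a BSA series on every donor: 0, 0.1, 0.5, 1, 3, 5 and 10% (w/v). The cellulose always gets about 20 µl of mix per 20 mg. Improvement everywhere would suggest a more stable enzyme, whereas improvement on cellulose alone would point to its surface. If I could afford only one condition, I would pick 3%. That figure rests on one enzyme, though, and adsorption is not proven.

So I also want to see how much enzyme comes back off. I will put it on cellulose at each BSA level, omit acceptor, and keep it humid overnight. After about six hours of elution in buffer, I will assay the liquid on a soluble donor. That activity, divided by the activity of enzyme taken through the same steps without cellulose, is my recovery. An upward trend with BSA would back adsorption.

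For the write-up, I will compare donors at the lowest concentration where cellulose activity is close to its peak, and quote it. If the ratio has not settled, I cannot name a favourite.

Accessibility needs its own check, so I will titrate and report cellulose with and without 6 M NaOH pretreatment. Untreated material might give only a tenth as much activity, and a hemicellulose coating could also lower it. I will hold temperature constant, since cellulose may have a warmer optimum, and try any suspected activator only with high BSA already present.

I must also tell my colleague that the answer applies to this assay. It does not establish intrinsic specificity, and cellulose's share in a real wall could be considerably smaller.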